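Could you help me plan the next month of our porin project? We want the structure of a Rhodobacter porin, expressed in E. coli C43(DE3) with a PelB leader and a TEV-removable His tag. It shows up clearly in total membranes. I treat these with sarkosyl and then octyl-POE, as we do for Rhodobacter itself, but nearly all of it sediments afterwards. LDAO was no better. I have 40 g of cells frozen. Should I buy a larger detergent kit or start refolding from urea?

I would first extract membranes that have never touched sarkosyl. That pretreatment can leave a porin made in E. coli insoluble even in a suitable detergent, however well it behaves in the original organism. A larger kit could fail on the same pellet, and you have no good evidence of misfolding yet.

Thaw a little of your paste and prepare total membranes. Pretreat some aliquots as usual and leave the others alone. Try 1% SB3-14 and 5% Elugent on both sets, spin, and blot equivalent amounts of each supernatant and pellet. Include the sarkosyl wash, in case you are losing protein there. Better recovery from untreated membranes in the same detergent points to the pretreatment.

Test TEV cleavage in both detergents too. SB3-14 can extract well and still inactivate the protease.

If direct extraction with Elugent looks best, proceed as follows.

1. Homogenise the total membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% (v/v) Elugent with EDTA-free protease inhibitors, and rotate overnight at 4 °C.
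2. Centrifuge for one hour at 100,000 × g.
3. Dilute the supernatant fourfold, to 1.25% Elugent, and recirculate it over nickel resin overnight at 4 °C.
4. Wash with 30 mM imidazole in buffer with 0.25% Elugent, then elute by increasing imidazole to 250 mM.
5. Add His-tagged TEV and dialyse to 10 mM imidazole overnight at room temperature. Run over nickel again, keeping the flow-through.
6. Gel filter into 0.45% (w/v) C8E4, since Elugent is a mixture and you want a defined detergent for crystals.

The columns will clear the inner membrane proteins for you. Assess folding at the end, from the oligomeric state on gel filtration and the mobility of unheated and boiled samples.

This advice comes from qualitative evidence on one porin, with no known mechanism, so let your pilot decide how you use the remaining cells.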